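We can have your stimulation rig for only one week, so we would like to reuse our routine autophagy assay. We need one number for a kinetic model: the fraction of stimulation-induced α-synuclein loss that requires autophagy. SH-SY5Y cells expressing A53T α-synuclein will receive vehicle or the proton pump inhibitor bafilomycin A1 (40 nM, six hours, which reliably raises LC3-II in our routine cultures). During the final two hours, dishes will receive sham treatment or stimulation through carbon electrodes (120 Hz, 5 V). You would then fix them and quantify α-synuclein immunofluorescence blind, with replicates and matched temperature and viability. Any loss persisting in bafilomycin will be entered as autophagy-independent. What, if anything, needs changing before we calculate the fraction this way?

Let's see what the arithmetic needs. You'd compare the sham-to-stimulated drop with and without bafilomycin, so the drug's effect on baseline α-synuclein is accounted for. Heating and cell death are matched, and scoring is blind. That leaves the assumption that autophagy stays blocked in the stimulated dishes.

Does your LC3-II result tell us that? It shows the drug works in unstimulated cultures, though not that the block is complete. And bafilomycin acts indirectly, by stopping a proton pump so that lysosomes lose their acidity. We're then applying an electrical treatment that could alter ion fluxes, pH and the pump itself. If stimulation clears α-synuclein by improving lysosomal acidification, it could partly counteract the drug. I don't know that it does, but nothing here excludes it, and you'd enter that restored autophagy as autophagy-independent loss.

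Could we just blot LC3-II after stimulation? Not really, because four hours of accumulation would precede it, and increased autophagosome formation could hide resumed degradation. Even a perfect block leaves a problem, since bafilomycin also stops other lysosomal routes and can promote α-synuclein secretion, which looks like loss by immunofluorescence. So the error could go either way, and the model would inherit it.

I'd therefore change the block before calculating anything. Prepare ATG7-depleted cells and matched controls ahead of the rig week, so that inhibition doesn't depend on lysosomal pH, and run both with sham and stimulation. In parallel dishes, confirm with a flux reporter that autophagic degradation stays suppressed during stimulation. If it does, take one minus the ratio of stimulation-induced loss in depleted cells to that in controls, and enter it as the estimated macroautophagy-dependent fraction.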